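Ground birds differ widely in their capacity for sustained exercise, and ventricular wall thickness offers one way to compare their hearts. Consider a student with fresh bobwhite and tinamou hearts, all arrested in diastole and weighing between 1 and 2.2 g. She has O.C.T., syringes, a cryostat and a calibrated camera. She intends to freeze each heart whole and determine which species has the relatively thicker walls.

Limit each ventricle to half a predicted stroke volume of medium. For heart mass M in grams, inject (0.175 × M^1.05)/2 millilitres, or about 0.09 mL at 1 g and 0.20 mL at 2.2 g. This keeps the chambers distinct. Restoring end-diastolic volume would take about three times as much, and even a single stroke volume can rupture the right wall on freezing, apparently because expanding medium meets rigid tissue. Support for the exact fraction is limited. Section a few expendable hearts first, and reduce it for both species if walls split.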